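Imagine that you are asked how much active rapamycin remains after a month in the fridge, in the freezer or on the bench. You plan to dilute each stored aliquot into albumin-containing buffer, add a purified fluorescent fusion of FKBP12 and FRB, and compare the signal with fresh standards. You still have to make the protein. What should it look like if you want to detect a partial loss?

Your estimate of loss rests on the gap between drug and no drug, so protect that gap. You might borrow double labelling from antibody sensors, but here a second dye in the linker shrinks the fold response. A lone N-terminal dye also responds less with FKBP12 first than with FRB first. Even the best layout brightens only about 1.5-fold, which leaves little to give away. So build it with one N-terminal ATTO520, FRB first and an unlabelled linker. Then divide each reading by the solvent control, and read the remaining drug from the rising part of your fresh standard curve.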